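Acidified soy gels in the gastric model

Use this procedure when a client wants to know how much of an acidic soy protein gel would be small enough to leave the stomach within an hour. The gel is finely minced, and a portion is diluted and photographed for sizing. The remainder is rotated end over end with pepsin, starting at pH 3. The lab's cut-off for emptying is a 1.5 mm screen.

1. Predict passage from the photographs, but treat it as provisional. Tumbled pH 3 whey mince looks fine enough, yet leaves about a fifth of its nitrogen behind at 30–90 minutes. Soy needs its own check.
2. Screen duplicate digests early and at one hour, rinsing equally and sparingly so that results are comparable.
3. Subtract an enzyme and fluid blank from filtrate nitrogen, since reagents contribute some. Express the remainder as a percentage of fresh mince nitrogen.
4. If the figures agree, use images for those conditions and times. Otherwise, give the client the screened result and digestion method.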